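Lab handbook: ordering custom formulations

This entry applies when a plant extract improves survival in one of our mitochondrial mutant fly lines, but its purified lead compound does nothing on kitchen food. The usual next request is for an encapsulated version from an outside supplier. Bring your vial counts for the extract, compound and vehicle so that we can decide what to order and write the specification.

Retest the compound with and without nipagin before ordering anything. This food preservative can damage mitochondria and hide a pure compound's benefit, even where the extract succeeds.

1. Run vehicle, compound and extract on both foods at existing doses, so that only the preservative changes.
2. Include healthy flies beside the mutants, because their deaths can expose toxicity that offsets rescue.
3. Compare the compound's gain over vehicle between foods, because removal alone might help.
4. Consider encapsulation if the compound still fails, since masking is known from only one mutant.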